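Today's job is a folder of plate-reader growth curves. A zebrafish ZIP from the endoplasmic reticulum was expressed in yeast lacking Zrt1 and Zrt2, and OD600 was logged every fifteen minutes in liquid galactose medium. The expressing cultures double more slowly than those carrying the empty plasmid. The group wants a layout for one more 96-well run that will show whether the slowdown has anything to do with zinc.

The usual layout would be a zinc supplementation series, on the theory that a drained ER needs refilling, but slower curves would be hard to read. Zinc stress might simply be adding to an unrelated sickness. Slower curves are quite possible, too, because an ER ZIP can apparently overload the cytosol even in this uptake mutant.

I'll therefore give most wells to the membrane-permeable chelator TPEN. Both strains go into galactose at equal starting density with 0, 5, 10 or 20 µM TPEN and matched solvent. The lower doses cover me if 20 µM, a starting point for agar, stalls the control in liquid.

What counts is a shorter doubling time in the ZIP cultures themselves. An improved ratio to the vector could come entirely from inhibiting the vector. Real acceleration would support cytosolic zinc excess, since chelation shouldn't make a protein cheaper to produce. Spare wells get 3 mM ZnCl₂ as supporting evidence.

The precedent is thin and TPEN isn't specific to zinc, so any rescue needs checking against a transport-dead mutant.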